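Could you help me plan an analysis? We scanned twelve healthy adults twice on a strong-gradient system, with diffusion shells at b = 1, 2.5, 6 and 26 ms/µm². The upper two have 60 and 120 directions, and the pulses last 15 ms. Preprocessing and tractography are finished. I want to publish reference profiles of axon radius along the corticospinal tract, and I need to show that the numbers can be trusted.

Two strong shells contain two radius estimates, one from the spherical mean (SM) and one from the spherical variance (SV), and these must coincide if a single axonal compartment produces the signal. Each can repeat well while contradicting the other, so make their comparison your central test.

1. Select coherent stretches, because crossings and strong dispersion destroy SV. You also need negligible extracellular signal and pulse duration δ ≫ r²/D₀, with D₀ ≈ 2.5 µm²/ms.

2. Fit both upper shells with spherical harmonics through order six, using a Rician likelihood. Divide the zeroth- and second-order coefficient norms by the unweighted signal to obtain SM and SV.

3. Average these within segments to reach an SNR of about 100. Simulate your noise level, since noise inflates weak SV and can imitate disagreement.

4. Estimate axonal parallel diffusivity D∥ from a standard-model fit to b ≤ 6.

5. Form y = √b·SM and, separately, y = b^(3/2)·SV/(2bD∥ − 3). For each, calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where shell 1 is b = 6 and κ = 7γ²G²δ/(48D₀). Here γ is the gyromagnetic ratio and G the gradient amplitude.

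6. Test paired radius differences per segment. For each person, compare profiles using Lin's concordance and its accuracy coefficient, which is concordance divided by Pearson correlation. Passing means no systematic offset, with agreement between estimators approaching that between visits.

7. Sweep D₀ and especially D∥, roughly 2.0–2.6 µm²/ms for the latter. Closing a gap with implausible values does not count. Check whether the gap follows dispersion, too.

If disagreement persists, publish both as effective MR radii. Resist choosing SV as the clean one: somas cancel from it, but thick glial processes can raise both radii, generally SM more. Glia would remain an unproven explanation, because their relaxation and exchange rates are uncertain. Even agreement would not prove axonal specificity.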